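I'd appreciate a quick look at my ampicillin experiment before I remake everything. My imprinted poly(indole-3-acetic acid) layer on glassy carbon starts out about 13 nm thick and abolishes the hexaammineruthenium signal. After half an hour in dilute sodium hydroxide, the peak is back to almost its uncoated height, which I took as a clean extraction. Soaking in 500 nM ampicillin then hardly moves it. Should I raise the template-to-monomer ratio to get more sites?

Change the probe before the recipe. That nearly complete recovery suggests your thinned, porous layer no longer hinders hexaammineruthenium, so even successful binding would go unseen. Repeat on fresh imprinted and non-imprinted films with 10 mM ferricyanide in pH 7.4 phosphate, which this anionic polymer should still hold back. Look for a post-extraction peak, I₀, clearly below the uncoated height. Read I after the ampicillin soak and compare (I₀ − I)/I₀ between the films, since this choice needs confirming for your template. If ferricyanide also recovers fully, suspect film damage and extract more gently.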